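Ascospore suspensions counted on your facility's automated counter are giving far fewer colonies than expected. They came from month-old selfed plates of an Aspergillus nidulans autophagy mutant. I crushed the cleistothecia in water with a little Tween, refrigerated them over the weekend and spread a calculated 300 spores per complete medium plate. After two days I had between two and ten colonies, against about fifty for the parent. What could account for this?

My best bet is that the counter overestimated your spores, with a real loss of viability in the mutant on top. The parent's 17% recovery hints at a shared counting or handling problem, though even healthy strains may give colonies from only about a third of their ascospores. Ascospores are only a few micrometres across, and automated counters can confuse them with wall fragments, conidia and Hülle cells. If the mutant's cleistothecia are poorly filled, debris will inflate its count more.

Check this first by recounting both suspensions in a haemocytometer at 400 times magnification, scoring only intact, red, lens-shaped spores. Look for clumps and unbroken asci too, since each yields just one colony. Spores also settle and stick to tubes over a weekend, so vortex well before every dilution.

If the counts hold up, the mutant's 1 to 3% recovery probably reflects defective or slow spores, which is plausible because autophagy supports fungal sexual development and germination. Keep your plates at 37 °C until day five for late colonies. Also put a concentrated drop of each suspension on complete medium and score 100 to 200 spores for germ tubes at about eight hours and again at twelve to sixteen. Late germ tubes indicate delay, while spores that never swell are probably dead or immature. A weekend in the fridge should not harm normal ascospores, but comparing fresh and stored suspensions will show whether the mutant is sensitive.

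For the repeat, harvest at two weeks as well as four, in case your mutant's spores lose viability as the plates age. Roll five to ten cleistothecia per strain clean on 3 to 4% water agar, crush them in 0.05% Tween 80, count by hand and plate the same day. Spread 300 spores for the parent and 300, 3,000 and 10,000 for the mutant, in triplicate. Add the supplements your markers require, particularly uridine and uracil for pyrG strains, as complete medium may not supply enough. If the gap persists, report viability relative to the parent and confirm it with a complemented strain.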